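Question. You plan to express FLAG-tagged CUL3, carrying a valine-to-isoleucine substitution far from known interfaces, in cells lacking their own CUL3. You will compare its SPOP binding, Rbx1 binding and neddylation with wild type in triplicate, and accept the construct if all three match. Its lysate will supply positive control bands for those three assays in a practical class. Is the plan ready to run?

Model answer. Native CUL3 might ordinarily confuse the blots, but these cells have none.

The plan accepts an enzyme on evidence of assembly. Such evidence can exaggerate activity, because a complete complex still has to catch and modify its target. Indeed, the mild CUL3 substitution E358Q passes these very checks yet fails to lower the substrate EWS–FLI1, apparently because SPOP binds it less well. Calling a variant neutral would therefore require substrate-binding and ligase-depletion tests.

That error, however, needs a conclusion about degradation. This lysate only has to give bands in three assays, and each is being tested directly. Even a variant that degraded nothing could serve.

The plan is ready. Run the comparisons, and accept the construct if its bands match those of wild type.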